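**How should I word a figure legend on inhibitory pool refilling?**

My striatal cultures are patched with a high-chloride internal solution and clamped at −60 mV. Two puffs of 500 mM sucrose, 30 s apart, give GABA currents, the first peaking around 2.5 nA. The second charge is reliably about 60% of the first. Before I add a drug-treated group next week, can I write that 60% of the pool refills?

**Best answer**

Write "relative recovery of sucrose-evoked charge at 30 s." Sucrose itself can push up access resistance, reproducibly cutting the second response's driving force. It may roughly double, but evidence is sparse, so check your cells.

Above all, add a −5 mV step about 100 ms ahead of each puff. Dividing 5 mV by the capacitive peak in nanoamperes gives megohms. Report both values and their ratio per group, choose rejection limits now, and compensate if stable.

Multiply current I by uncompensated resistance R. At 2.5 nA, just 8 MΩ costs 20 mV. For errors that large, recompute each point as I/(1 − I × R/V), using magnitudes and nominal driving force V, before removing the plateau and integrating. This only tests sensitivity, since it assumes linear conductance, constant resistance within each puff and clamped dendrites.

If recovery drops as current times resistance rise grows, see whether partial block with a slowly dissociating antagonist improves it. Compare identically recorded groups with similar amplitudes and resistance changes. Absolute refilling also requires full depletion without lingering desensitization or chloride shifts.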